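**Dosing during infection**

Seeing yeast survive only somewhat longer on L-serine than on its mirror image, a hurried reader would call the nutrient's benefit modest. But at high doses D-serine also prolongs survival, for unknown reasons. A reference can carry part of the effect under study, and only untreated cultures expose this.

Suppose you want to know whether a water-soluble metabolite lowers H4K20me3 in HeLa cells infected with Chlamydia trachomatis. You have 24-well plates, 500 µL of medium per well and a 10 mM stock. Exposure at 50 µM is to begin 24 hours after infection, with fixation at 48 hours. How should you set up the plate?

Starting an exposure midway means handling the controls too. Handling that imitates the treatment takes up part of the available response. The customary swap into fresh medium would make your vehicle wells resemble the D-serine cultures, already shifted in the hoped-for direction. They would remain a valid comparison, but understate the infection's effect and leave the metabolite less to reverse.

In this system, refeeding at 24 hours is enough to partly reduce hypermethylation at 48. The mechanism is unproven. Proceed as follows.

1. Assign triplicate metabolite, vehicle, untouched and fresh-medium-only wells, both infected and mock-infected.
2. At 24 hours, mix 2.5 µL of stock or water into about 100 µL of each dosed well's own medium, return it and rock. Refeed only the fresh-medium group.
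3. Confirm hypermethylation in untouched infected wells, and compare them with refed wells to measure the loss.
4. Check that vehicle wells retain the untouched signal, as they should, before comparing metabolite with vehicle.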